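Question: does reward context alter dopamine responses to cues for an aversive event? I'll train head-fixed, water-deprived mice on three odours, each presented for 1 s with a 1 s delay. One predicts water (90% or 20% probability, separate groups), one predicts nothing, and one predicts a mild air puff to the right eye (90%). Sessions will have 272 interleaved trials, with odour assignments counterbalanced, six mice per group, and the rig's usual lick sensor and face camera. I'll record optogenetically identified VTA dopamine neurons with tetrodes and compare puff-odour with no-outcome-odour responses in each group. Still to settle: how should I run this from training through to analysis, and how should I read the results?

Could a mild puff go unlearned among frequent rewards? A puff to the eye, predicted at 90% over many trials, should support conditioning, and the face camera already lets me confirm anticipatory eyelid closure in each group. I can keep the puff as planned.

I will habituate the mice, then train until anticipatory licking and eyelid closure distinguish their respective cues from the no-outcome odour. Puff pressure, cue frequencies and water restriction will be matched between groups. During recording, I will identify dopamine neurons by reliable, short-latency light responses with matching waveforms.

For each neuron, I will subtract the no-outcome response from the puff-odour response in preset early and late windows, roughly 0–200 ms and 200–1,000 ms, since brief excitation can mask later inhibition. I will test the cue-by-group interaction with neurons nested within mice.

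With both groups anticipating the puff, an interaction means reward context alters dopamine responses to the aversive cue. Similar inhibition in both groups, with a narrow interval on the difference, supports context-stable negative value coding.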